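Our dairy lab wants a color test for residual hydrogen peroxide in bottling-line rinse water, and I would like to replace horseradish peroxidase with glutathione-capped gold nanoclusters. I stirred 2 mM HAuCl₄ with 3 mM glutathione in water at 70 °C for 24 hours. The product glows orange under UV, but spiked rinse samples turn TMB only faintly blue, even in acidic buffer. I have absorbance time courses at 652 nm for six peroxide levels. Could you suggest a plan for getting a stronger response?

Start by changing the pH at which you grow the clusters. Your mixture sits around pH 2, which yields a luminescent product but a poor catalyst. Growth near pH 10 can speed TMB oxidation roughly thirtyfold. Longer color development would leave that activity untapped while letting the background rise.

1. Prepare 20 mL at your existing concentrations, leaving room for 280 µL of 1 M NaOH, or seven equivalents per gold.
2. Add the base after the glutathione and before any heating. Adjust to about pH 10.
3. Hold at 70 °C and 500 rpm for 24 hours.
4. Wash three times into phosphate-buffered saline on 10 kDa centrifugal filters, then filter at 0.22 µm.
5. Buffer the rinse samples to about pH 3, since the color reaction still needs acid.
6. Build peroxide calibrations with old and new clusters at matched gold concentration, using initial slopes corrected with cluster-free blanks.

The thirtyfold figure has limited support and applies to 1 M peroxide. Let your own calibrations show how much carries over to trace residues.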